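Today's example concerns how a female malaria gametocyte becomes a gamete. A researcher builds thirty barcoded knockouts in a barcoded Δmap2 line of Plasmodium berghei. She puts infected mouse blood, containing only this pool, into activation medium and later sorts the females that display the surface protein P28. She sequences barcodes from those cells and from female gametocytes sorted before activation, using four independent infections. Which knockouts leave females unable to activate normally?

You may remember that Δmap2 can be a poor donor for crosses. Once its females have been fertilized, the background barcode can become scarce and variable in oocysts and sporozoites, which is why we favor Δhap2 for transmission screens. But look at what is in her tube. The pool makes no male gametes, and she has added no fertile partner. Nothing is fertilized, so no meiosis separates the background mutation from the targets. She can keep her line and analyze this as an ordinary sorting experiment.

In each sample, she divides a target's reads by all target reads. She then divides its frequency among activated females by its frequency among the starting females from the same mouse. A ratio consistently well below one identifies a candidate. She should be wary of mutants that were very rare at the outset, since chance moves their counts considerably. Finally, she examines clonal knockouts under the microscope to distinguish a general failure of activation from a failure to display P28.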